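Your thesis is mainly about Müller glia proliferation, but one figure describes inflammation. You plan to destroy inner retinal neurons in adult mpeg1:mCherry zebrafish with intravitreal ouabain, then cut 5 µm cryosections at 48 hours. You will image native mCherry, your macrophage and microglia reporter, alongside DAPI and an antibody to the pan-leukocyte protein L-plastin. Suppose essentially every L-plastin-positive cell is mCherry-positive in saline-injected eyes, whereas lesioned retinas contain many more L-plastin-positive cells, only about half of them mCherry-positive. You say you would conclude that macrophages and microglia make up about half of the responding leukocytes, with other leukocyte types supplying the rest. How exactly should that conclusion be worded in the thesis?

What is counted is the fraction of L-plastin-positive cells with visible mCherry in a thin section. Turning that into a fraction of macrophages and microglia requires nearly all such cells to be detectably red after injury. The saline eyes establish this only for the resident population, mostly long-lived microglia that have had ample time to accumulate the protein.

The lesioned retina contains a different mixture. Recently recruited monocytes may express the transgene weakly or may not yet have accumulated mature mCherry, dividing microglia dilute it, and activation can change mpeg1 promoter activity. Native fluorescence, weakened by fixation and unamplified, is also being compared with an amplified antibody signal. In a 5 µm slice through an enlarged phagocyte, patchy mCherry may be missed while cytoplasmic L-plastin remains obvious. Each effect could create reporter-negative macrophages specifically after injury, leaving the saline control looking perfect.

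The negative half could still include other leukocytes. Neutrophils express L-plastin and respond to tissue damage, although their influx tends to be early, and lymphocytes are possible. However, nothing in this panel positively identifies either, and DAPI morphology amid dying neurons is too ambiguous to do so. The same counts could come from a mixed infiltrate or an almost entirely macrophage and microglial response.

Errors in the other direction appear smaller. Some adult B cells express mpeg1 reporters, but they are unlikely to dominate an acute sterile lesion, and scoring nucleated, L-plastin-positive cells excludes most fluorescent debris. Since this is a supporting figure, wording can handle the uncertainty without further experiments.

Drop the lineage split, because there is a substantial, though unproven, risk that the reporter misses responding macrophages. Write: "At 48 hours after ouabain, L-plastin-positive leukocytes were markedly increased. About half showed detectable native mpeg1:mCherry fluorescence, compared with essentially all in saline controls. The mCherry-negative cells were not identified and may include macrophages or microglia with low reporter expression, so this proportion may underestimate their contribution."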